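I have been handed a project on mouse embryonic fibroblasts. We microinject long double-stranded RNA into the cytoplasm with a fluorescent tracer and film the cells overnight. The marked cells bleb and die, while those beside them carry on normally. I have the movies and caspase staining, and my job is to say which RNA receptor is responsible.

A quick verdict of "purely cytosolic" would dismiss the injected cells' own endosomes, which healthy bystanders cannot vouch for. In HeLa, endosomal TRIF signalling barely kills until PKR stops translation and the caspase 8 inhibitor cFLIP decays. Fibroblasts may differ, so I need to check.

I will inject wild-type, PKR-null, TRIF-null and double-null cells, scoring death from 3 to 24 hours, and repeat after six hours in 20 µM chloroquine. I will also activate both pathways separately and jointly. Joint survival below the product of the separate surviving fractions would suggest cooperation.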